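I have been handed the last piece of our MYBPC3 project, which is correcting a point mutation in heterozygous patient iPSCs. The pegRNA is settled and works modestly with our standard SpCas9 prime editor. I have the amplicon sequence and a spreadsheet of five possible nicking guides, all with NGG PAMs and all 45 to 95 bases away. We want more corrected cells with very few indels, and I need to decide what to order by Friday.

What would these five cut? None overlaps the edit, so each can nick unedited DNA while the pegRNA nicks the other strand. That invites indels. I want a PE3b guide, which matches the corrected sequence and mostly waits until editing has happened. It will also match the healthy allele here, so I still have to measure indels.

The spreadsheet only covers NGG, but SpCas9 also recognizes NAG weakly, and a weak nick can be enough. I'll write out the corrected sequence and scan the strand opposite the pegRNA protospacer for 20 bases followed by either PAM. I'll keep anything whose protospacer is changed, or whose PAM is created, by the edit, however close the nicks are. New PAMs and edits within about ten bases of the PAM go first. The spreadsheet guides get the leftover slots.

Evidence for NAG is thin, and a dead guide would look beautifully clean, so I need replicates with untreated and pegRNA-only controls. About half my reads start out correct, so I'll calculate correction as (treated − baseline)/(1 − baseline), using correct, indel-free fractions. Among guides that beat the pegRNA alone and meet our indel limit, I'll take the best correction-to-indel ratio. Otherwise we skip the nick.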